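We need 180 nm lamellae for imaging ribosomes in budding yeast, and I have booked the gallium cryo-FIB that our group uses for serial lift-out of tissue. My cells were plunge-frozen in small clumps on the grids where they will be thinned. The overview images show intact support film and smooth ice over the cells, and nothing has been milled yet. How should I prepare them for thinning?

Most people would apply organometallic platinum once and thin at decreasing currents, and that is right here. A separate top cap before polishing is meant for lift-out sections, whose rough milled faces would otherwise be polished through freshly exposed tops. Even there, labs report mixed results, so it needs a local check.

Your cells stay on their grid and have no cut surfaces. Coat as usual, mill at about 10°, and finish near 50 pA. Confirm on the first lamella that some platinum survives at the front.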